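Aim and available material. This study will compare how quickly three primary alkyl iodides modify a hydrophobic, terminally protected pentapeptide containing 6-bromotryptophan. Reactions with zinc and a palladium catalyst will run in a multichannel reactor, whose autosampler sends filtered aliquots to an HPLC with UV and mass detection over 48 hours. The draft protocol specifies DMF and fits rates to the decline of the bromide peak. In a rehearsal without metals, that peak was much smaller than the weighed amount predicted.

Solvent qualification will precede any rate fitting. The weak rehearsal signal suggests that the filter removed undissolved peptide. Poor solubility in DMF is associated with slow coupling and extensive debromination, so the draft analysis could measure dissolution and bromine loss instead of iodide reactivity.

We will prepare the peptide in anhydrous 3:2 and 3:1 DMF/DMSO and compare filtered samples against a fully dissolved standard. Neat DMSO will not be the default because, although tolerated, it tends to give less product than DMF-rich mixtures. Support for these ratios is narrow, so each will receive a small pilot coupling. We will adopt the blend that dissolves the peptide completely and gives more product.

All channels will use that degassed blend under argon at 40 °C, with vigorous stirring, 4.4 equivalents of activated zinc, 10 mol% Pd(amphos)2Cl2 and four equivalents of iodide.

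Rates will come from product formation at 220 nm. Residual bromide and debrominated peptide will be reported separately. Debromination well above 10% will prompt checks of solubility and dryness before any iodides are compared.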